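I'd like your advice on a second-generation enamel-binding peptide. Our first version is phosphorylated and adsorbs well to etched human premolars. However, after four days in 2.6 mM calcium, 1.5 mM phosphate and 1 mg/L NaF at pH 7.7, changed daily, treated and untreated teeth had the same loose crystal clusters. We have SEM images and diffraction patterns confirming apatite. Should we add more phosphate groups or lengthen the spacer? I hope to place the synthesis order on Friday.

Hold the order until the current peptide has had about six days in artificial saliva. You do not yet know that it needs improving. The clusters on untreated teeth suggest that your heavily supersaturated buffer makes mineral without any help, outpacing growth from the surface. Daily changes and a trace of fluoride do not reliably prevent this, and a redesigned molecule could fail in the same way.

First, obtain artificial saliva and keep a record of its formulation.

Second, warm tooth-free portions of the saliva and your buffer to 37 °C for one full day. Track extinction at 405 nm from the moment of mixing and inspect for settled solids. A rising signal points to precipitation, and a subsequent decline may be crystallization. Should the saliva fail, decrease calcium, phosphate or pH and repeat. Simply diluting your buffer twofold may not stabilize it.

Third, prepare etched specimens with your peptide, its unphosphorylated version and no coating. Put all three groups in each medium. The more informative medium is the one that leaves both controls almost bare.

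Fourth, exchange the liquids daily and harvest near days three and six.

Fifth, section the specimens and look for aligned crystals growing continuously from the native enamel. Your apatite peaks identify the mineral, but loose clusters produce them as well.

Sixth, measure sound, etched and treated enamel by nanoindentation. The share of hardness restored is (treated − etched)/(sound − etched).

Now decide about synthesis. Ordered growth with substantial recovery means that the present design works. A thin ordered layer unique to your peptide calls for more time. Clusters on everything put the medium under suspicion again. Redesign becomes reasonable when the controls stay clean and your peptide still does no better.

The precipitation mechanism is unproven, and experience is confined to one peptide family in vitro, which is why you should test both media yourself.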